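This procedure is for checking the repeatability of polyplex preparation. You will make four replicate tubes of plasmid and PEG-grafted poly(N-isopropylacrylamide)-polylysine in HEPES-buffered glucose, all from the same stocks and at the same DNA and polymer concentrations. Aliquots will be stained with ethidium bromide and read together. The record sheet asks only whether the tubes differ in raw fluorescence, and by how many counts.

Compare the readings directly. Background needs more attention when fluorescence is reported as a percentage of the free-DNA signal, because copolymers of this kind can dim the dye by roughly a quarter on their own, and a dye-only blank may then overstate condensation. Here you want differences at a single polymer concentration. Any blank B would be shared, and (tube 1 − B) − (tube 2 − B) equals tube 1 − tube 2.

1. Prepare the four tubes with the same mixing order and standing time, so that the comparison reflects ordinary preparation variability.

2. Transfer three 20 µL aliquots from each tube to a black plate. Repeated wells show how much scatter comes from pipetting and reading alone.

3. Intersperse the aliquots from different tubes, so that a gradient across the plate cannot pass for a difference between preparations.

4. Include the usual wells with 20 µL of buffer. Once dye is added, these provide a routine check on the reagent and reader.

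5. Add 80 µL of 400 ng/mL ethidium bromide to every well from one working solution, following the lab's handling rules. A single solution keeps dye dilution errors out of the comparison.

6. Mix, give all wells the same time in the dark, and read at one gain and temperature. Confirm that no well saturates the detector, because saturation would hide differences.

7. Calculate each tube's mean and the differences between means. Leave them in counts, since a shared background cancels in a difference but does not cancel in a ratio.

8. Judge the variation between tubes against the scatter within tubes, using a one-way analysis of variance if a formal test is needed. This separates preparation variability from measurement noise.

Enter the raw differences and their uncertainty on the sheet. No additional blanks are needed for this check.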